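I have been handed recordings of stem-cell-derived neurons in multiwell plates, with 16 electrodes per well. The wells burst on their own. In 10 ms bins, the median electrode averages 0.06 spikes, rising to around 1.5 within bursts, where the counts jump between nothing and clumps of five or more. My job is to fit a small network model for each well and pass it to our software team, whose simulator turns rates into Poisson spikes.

Those empty bins in the middle of bursts catch my eye. They suggest negative-binomial counts, and the team's simulator would fill many of them in.

I need the shape r first. It belongs near the count dividing quiet from bursting, and five times 0.06 gives 0.3. Variance relative to Poisson is 1 + λ/r for mean λ, so it is barely raised between bursts and sixfold within them. My instinct says extra noise sparks bursts, but it is in the wrong place for that. At λ = 1.5, I get about 58% zeros, where Poisson gives 22%. With rates near their ceiling, clumps buy little extra drive, while a silent stretch can bring the network down. The noise is probably my off switch.

So if I hand over only the parameters, I should expect plenty of bursts that drag on. If I accommodate the team by refitting under Poisson, I should expect hardly any, since those couplings seem unable to hold the network up.

That settles my approach.

1. I will fit by negative-binomial likelihood with r fixed, using λ = λmax/(1 + exp(−H))^γ and leaving λmax and γ free. H is bias plus filtered spikes minus adaptation. An exponential would probably fail to burst.
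2. I will swap self-history filters for roughly five adaptation variables, c ← c(1 − dt/τ) + S·dt/τ, with S the count and dt the bin width. Electrodes will share fitted timescales and gains. This should supply the lull after each burst.
3. I will ask the team to use Poisson(gλ), with g drawn from Gamma(shape 0.3, scale 1/0.3) separately for every electrode and bin.
4. I will judge free runs on burst duration, size, spacing and electrode order, since one-step predictions can flatter a model that never bursts.

The evidence behind this is slim and may not carry over to these cells. If adaptation alone ends their bursts, g should matter less. I will also run with g = 1 and report what changes.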